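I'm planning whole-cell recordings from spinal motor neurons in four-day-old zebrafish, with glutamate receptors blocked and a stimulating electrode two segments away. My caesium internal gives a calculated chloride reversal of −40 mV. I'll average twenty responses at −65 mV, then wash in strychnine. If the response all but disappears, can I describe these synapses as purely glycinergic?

Your design gives two contributors just one condition in which to show themselves. When their working ranges differ, the one poorly served by that condition can seem absent. Plant breeders meet this with eggplant lines whose anthers yield no embryos on the standard medium, yet produce them on another, for reasons still unknown.

Your standard medium is −65 mV. Current equals conductance multiplied by the distance from reversal, so a GABA-A input reversing near that voltage would leave an almost flat trace in strychnine. You would then call a mixed input pure.

In cochlear nucleus neurons, GABA-A and glycine currents can reverse 10–15 mV apart within one dialysed cell, with GABA as much as 30 mV or so below the calculated chloride value. Nobody knows why, and not every lab sees it, so in fish it is only a suspicion to test.

In each neuron, collect responses from −105 to +15 mV in shuffled 10 mV steps, before and during strychnine, then add gabazine to verify that nothing remains. Correct for junction potential and series resistance, and subtract the strychnine curve from control to recover glycine. Compare the two slopes at a common voltage, and make your claim only if the GABA slope is negligible too.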